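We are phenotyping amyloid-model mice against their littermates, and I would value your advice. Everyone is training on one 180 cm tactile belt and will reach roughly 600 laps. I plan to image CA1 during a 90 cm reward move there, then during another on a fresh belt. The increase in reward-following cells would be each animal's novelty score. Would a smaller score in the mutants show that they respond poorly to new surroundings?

You could end up reporting a novelty deficit when the genotypes really differ in what they carry over from the first belt. A second environment with the same task can become mostly goal-referenced and stay that way after matched training, so your score mixes novelty with order.

Counterbalance the belts and finish the baseline before anyone meets the second. Test that belt on its first day and, crucially, again after 600 laps on it. For each mouse, subtract the baseline goal-referenced fraction from both later values. An increase that disappears supports novelty, whereas one that remains supports history. Compare genotypes on the transient and lasting parts separately. Also retest some mice of each genotype on the first belt alone, to gauge time and repeated reward moves.

Establish whether your wild-type littermates show the lasting bias before interpreting its absence in mutants. It has only narrow support from tactile belts, and findings vary between labs without a known cause. In virtual reality, spatial coding can survive while goal coding grows just a little.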